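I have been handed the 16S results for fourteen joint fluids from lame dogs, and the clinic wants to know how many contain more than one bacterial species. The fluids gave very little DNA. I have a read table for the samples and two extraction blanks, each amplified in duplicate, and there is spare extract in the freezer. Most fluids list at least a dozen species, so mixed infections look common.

Before counting, I need to decide which species I believe. I could cross off everything in the blanks, but minor reagent contaminants occur at about one copy per PCR or fewer. They land in tubes at random, so many would survive that subtraction and pass for a second infection.

I will first check whether my blank duplicates were split before PCR and share a dominant contaminant. If so, I will drop clusters under 50 reads and list each blank's top five taxa. Whichever of those is most abundant in a given fluid sets C, its share of that fluid's reads. I will accept species above C and omit those below about 0.2 × C. Anything between is only likely, and only if every blank lacks it.

Without a consistent contaminant, these scant extracts need replicate PCRs, and I will count only recurring species that the controls do not explain.

The clinic will get two tallies, with and without the likely species, and a warning that neither excludes skin bacteria picked up by the needle.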